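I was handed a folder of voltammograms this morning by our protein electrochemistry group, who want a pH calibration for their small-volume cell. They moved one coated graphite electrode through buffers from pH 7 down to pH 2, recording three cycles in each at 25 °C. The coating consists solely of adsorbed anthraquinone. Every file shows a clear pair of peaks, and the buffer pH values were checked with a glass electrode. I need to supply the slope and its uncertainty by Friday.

I should fit the whole series in the ordinary way, using the single film as recorded. A descent into acid would give me pause if the coating were a protein. An adsorbed protein can lose its activity permanently at a pH it withstands in solution, probably because its structure changes on the surface. That would call for separate films and recovery checks to find the working range. This coating, though, is anthraquinone, a small rigid molecule with no fold to lose, so I have no reason to request those extra experiments.

I will subtract the background from each cycle, locate the oxidation and reduction peaks, and take the potential halfway between them. Averaging the three cycles gives me one value per buffer. Then I will regress those values on measured pH and inspect the residuals.

For two protons accompanying two electrons, I expect about −59 mV per pH unit at this temperature. I will send the group the slope, its confidence interval and the intercept, stating the reference electrode used.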